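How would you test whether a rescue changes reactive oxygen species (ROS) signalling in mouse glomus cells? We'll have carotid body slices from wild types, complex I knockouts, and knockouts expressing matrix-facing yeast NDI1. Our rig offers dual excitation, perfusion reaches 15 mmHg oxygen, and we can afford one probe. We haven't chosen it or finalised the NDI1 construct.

Start from the fact that a different protein will be doing the old job. Matching the main reaction doesn't guarantee matching leaks, so a restored response may originate somewhere new. The newcomer's orientation tells you where to look.

For NDI1 that means the matrix. Hypoxia normally lowers ROS there while raising it between the membranes. With NDI1, the evidence so far is that both rise, probably because the enzyme backs up and generates peroxide that crosses the inner membrane. The conventional intermembrane probe would make your rescue look faithful and miss the reversal.

Buy matrix-targeted roGFP, and leave any GFP reporter out of the construct, since it would contaminate the reading. Follow each cell through baseline, hypoxia and recovery, finishing with 0.1 mM hydrogen peroxide to verify the probe. Calculate background-subtracted F400/F484 and subtract baseline from the value before reoxygenation. Expect negative changes in wild type and knockout, and a positive one in the rescue. If you add wild type carrying NDI1, treat it as an experimental group, because its matrix ROS rises too.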